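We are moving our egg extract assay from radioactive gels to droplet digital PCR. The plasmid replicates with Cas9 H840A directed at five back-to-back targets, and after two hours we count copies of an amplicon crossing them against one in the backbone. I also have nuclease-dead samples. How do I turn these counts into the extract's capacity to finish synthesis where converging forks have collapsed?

A quick calculation could wrongly declare your extract incapable of repair. Five tandem targets can themselves suppress completion, probably through lingering Cas9, whichever instrument counts the products.

Repeat with one target and about six replicates. Measure linear (L) and circular (C) daughters on an early undigested gel to obtain the collapsed fraction, f = 2L/(L + C). Only a control-normalized amplicon ratio above 1 − f/2, adjusted for replication efficiency, indicates repair. For stronger collapse, use tandem endonuclease nicks, purify away the enzyme, and inhibit resealing with Tet repressor bound to flanking operators.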